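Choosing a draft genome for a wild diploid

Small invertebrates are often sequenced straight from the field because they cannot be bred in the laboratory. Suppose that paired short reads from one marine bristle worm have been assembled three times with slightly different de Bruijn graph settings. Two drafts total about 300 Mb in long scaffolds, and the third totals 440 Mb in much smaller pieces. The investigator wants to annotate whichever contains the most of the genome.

Total length is a poor guide to completeness. When heterozygosity reaches about 1%, a minor parameter change can shatter an assembly, inflating it by something like half even as true sequence drops out. The excess lies mainly in fragments below 1 kb, and deleting these can leave the draft too short.

The reads provide the test. Fit their k-mer spectrum to obtain haploid size G and heterozygosity H. Map them to every draft, remove duplicates, and call variants. Then compare SNPs per assembled base with H, and observed depth with mapped bases divided by G.

Separately assembled alleles share out the reads and hide their differences. Expansion therefore appears as extra length with reduced depth and heterozygosity. Merged paralogs pool their reads, so collapse gives the opposite pattern. Low depth with high heterozygosity may reflect both and calls for inspection of repeats.

Select a contiguous draft close to G and H, then repeat the comparison for important gene families, because local errors can cancel in the total. These magnitudes have narrow support, and failing settings must be found afresh for each dataset.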